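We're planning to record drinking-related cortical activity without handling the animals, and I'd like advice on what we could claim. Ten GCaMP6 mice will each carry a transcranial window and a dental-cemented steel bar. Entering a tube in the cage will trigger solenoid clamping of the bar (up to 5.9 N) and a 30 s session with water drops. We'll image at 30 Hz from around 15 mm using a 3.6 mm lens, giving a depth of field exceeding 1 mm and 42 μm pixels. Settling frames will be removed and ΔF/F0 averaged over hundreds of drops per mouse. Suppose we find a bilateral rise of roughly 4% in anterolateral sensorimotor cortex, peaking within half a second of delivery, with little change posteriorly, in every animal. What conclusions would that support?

The camera reports green light per pixel, so I'm asking what I'd see if drinking caused no calcium change at all. My first thought is that licking could push the head vertically within the clamp. A cemented steel bar held with up to 5.9 N, roughly twenty times a mouse's weight, should move by perhaps tens of micrometres after settling. That is tiny against a depth of field exceeding 1 mm. Distance also affects light collection, but a rough inverse-square estimate at 15 mm requires about 300 μm of movement for a 4% change, and that would affect posterior cortex too. Sideways slips of about a pixel would give paired bright and dark fringes along vessels and window edges. Neither readily produces smooth bilateral patches in all ten mice.

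Without a calcium response, I could still see changes from blood absorption and flavoprotein fluorescence. However, increased blood volume generally darkens the green signal and peaks over a second or more. Flavoprotein signals can brighten it, but are usually slower and roughly a percent or less against GCaMP's background. These could alter the amplitude and later waveform, but are poor explanations for a local 4% rise within half a second.

By contrast, the sign, speed and size all fit GCaMP6, and the location fits the tongue, jaw and mouth representations that drinking should engage on both sides.

I'd conclude that your system records reproducible, bilateral population calcium activity in anterolateral sensorimotor cortex associated with water delivery and drinking, without handling the mice. I'd report the 4% as fluorescence change uncorrected for haemodynamics. Because licking, oral sensation and reward occur together, the result supports calling the activity drinking-related, but doesn't separate those components or show that the region is necessary for drinking.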